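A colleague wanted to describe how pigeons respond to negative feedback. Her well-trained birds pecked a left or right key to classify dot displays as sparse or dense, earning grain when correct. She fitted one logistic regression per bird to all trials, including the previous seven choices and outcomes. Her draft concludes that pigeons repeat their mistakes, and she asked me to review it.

That conclusion could be backwards. Birds that temporarily ignore the display and favour one key produce many repeated errors, potentially masking switching while engaged. Check for positive error weights that hardly shrink with lag, and repetition rising along error streaks. For the primary result, fit a hidden Markov model with logistic stimulus and bias weights per state, assign trials at 0.8 posterior probability, and refit stimulus-driven and biased states separately, preserving the original lags. Reversal may not extend to pigeons, so compare against identically analysed simulations containing states but no history effects.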